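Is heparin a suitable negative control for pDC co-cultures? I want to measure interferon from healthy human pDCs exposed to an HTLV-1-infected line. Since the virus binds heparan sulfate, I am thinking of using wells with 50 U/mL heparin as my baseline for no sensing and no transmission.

No. That dose boosts interferon and pDC contacts with infected cells, while transmission isn't detectably affected. Nobody has pinned down the cause, and apparently only one line supports the finding.

Check your line by running separate interferon and reporter T-cell assays, each untreated, with heparin, and with the envelope's receptor-binding domain, a known inhibitor. Keep interferon comparisons within donors. Add TLR7 agonist wells with and without heparin to catch direct pDC effects. Each claimed block needs its own readout to fall, and sensing also needs an unchanged agonist response. Make the receptor-binding domain your inhibition control.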